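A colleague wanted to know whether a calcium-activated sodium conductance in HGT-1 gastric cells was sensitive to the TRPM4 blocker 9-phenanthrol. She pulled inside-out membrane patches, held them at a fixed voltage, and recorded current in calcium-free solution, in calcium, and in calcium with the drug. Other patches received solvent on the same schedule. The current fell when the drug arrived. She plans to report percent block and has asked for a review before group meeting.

Subtract each patch's calcium-free current from its other readings, then calculate percent block as 100 × (1 − corrected current with drug/corrected current before drug). Treat the solvent patches identically to account for rundown, and summarize across patches. Her planned analysis is appropriate.

These blockers do cause trouble when sodium is followed with SBFI in intact HGT-1 cells. There, 9-phenanthrol overlaps the indicator's spectrum and nicotine depresses resting sodium. TPPO at 500 μM produces a rise resembling that from 3 mM caffeine, and the two together give about twice as much, even though TRPM5 silencing takes away most of the caffeine signal. Such experiments should rest on knockdown.

She, however, measured electrical current across excised membrane. There is no dye for the compound to interfere with, and her solutions set the sodium concentration on both sides. The fall in current, beyond any seen with solvent, can be read directly as inhibition. She should present it as a calcium-activated, 9-phenanthrol-sensitive current, consistent with TRPM4, and give the drug concentration and holding voltage.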